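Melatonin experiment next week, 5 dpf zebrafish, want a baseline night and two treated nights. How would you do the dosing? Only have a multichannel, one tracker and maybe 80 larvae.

I would dose straight into the wells once and leave the drug on for both nights. Use one 96-well plate with about 26 larvae each in vehicle, 1 µM and 10 µM melatonin, all at 0.1% DMSO. Interleave the groups by column for the multichannel, and fill spare wells with medium.

Load one larva per square well in 600 µl of E3 on the morning of 5 dpf, at 28.5 °C on their usual 14:10 cycle, and record that night as baseline. This schedule ends at 8 dpf, so check your approval and feeding requirements. Starting at 4 dpf is better if you can, as unfed larvae slow down by then.

Make a 10 mM stock in DMSO (2.32 mg/ml) and freeze aliquots protected from light. On dosing day, dilute 13 µl to 1 ml with warm E3 for the high dose, scaling up to about 3 ml for the reservoir. Prepare the low dose the same way from a 1 mM stock, and the vehicle from plain DMSO. Top the wells back up to 600 µl, then add 50 µl down the wall. For standard round wells, add 20 µl to 240 µl. Practise on a spare plate first.

Dose at 6 dpf, about four hours before lights off. Controls already sleep a lot in darkness, so those lit hours may show your clearest effect. Exclude the first 30 to 60 minutes for handling, and replace evaporation each morning with deionised water. Don't add a second dose on top, since you won't know how much remains.

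Compare each larva's change from baseline with the change in the vehicle group, because sleep also shifts with age. If you need exposure only at night, use mesh-bottomed inserts to move all groups into fresh medium each morning and fresh treatment each evening. If you have fewer than about 60 healthy larvae, drop the 1 µM group, and in either case confirm the result in another clutch.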